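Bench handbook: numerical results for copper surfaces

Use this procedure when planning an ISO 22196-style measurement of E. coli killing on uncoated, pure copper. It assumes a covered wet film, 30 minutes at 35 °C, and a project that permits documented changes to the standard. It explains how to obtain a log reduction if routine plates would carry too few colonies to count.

1. Prepare 2 × 10^8 cfu/mL in 1/500 nutrient broth. Keeping suspensions thin to avoid mutual protection can sacrifice measuring range, since the log reduction in this system does not measurably diminish from about 10^5 to 10^9 cfu/mL.

2. Grow the cells by your usual method. Copper kills agar-grown cells more readily than liquid-grown ones, so a switch to broth could masquerade as protection by crowding.

3. Apply 400 µL under a 4 × 4 cm plastic cover and keep it humid. Time it consistently, because longer contact kills more.

4. Calculate R = log10(control count / copper count). Incubate inert controls equally long so that R reflects the copper's effect.

5. Verify the change locally, because laboratories obtain differing results on density. Run routine and raised densities in parallel from the same replicate cultures, with matched controls, for one time brief enough to count both. A gap beyond replicate scatter means that density matters in your assay.

6. When no such gap appears, use the raised density and record it as a modification.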